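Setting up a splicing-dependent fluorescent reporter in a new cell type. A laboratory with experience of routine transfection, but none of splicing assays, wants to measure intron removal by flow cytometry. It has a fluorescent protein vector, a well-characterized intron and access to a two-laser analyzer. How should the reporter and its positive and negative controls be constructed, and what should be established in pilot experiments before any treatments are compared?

Insert the intron within the fluorescent protein's coding sequence, ideally between AG and G, so that retention introduces a stop codon and splicing restores the protein. Add a separately expressed, intronless second colour to the plasmid, excited by the other laser.

Use the same construct without the intron as the positive control, and a double donor mutant (such as GT to AC) as the negative. With consensus flanks, changing either base alone can leave many transfected cells fluorescent. Include untransfected and single-colour cells for gating and compensation.

In pilots, check that the negative reads at background, titrate DNA (100 to 500 ng per 24-well) and compare 24 and 48 hours. Choose conditions giving a reproducible, dose-independent reporter-to-marker ratio in live, transfected singlets. Confirm splicing by RT-PCR with a no-RT control, and sequence the junction. Later, run every treatment on the intronless control too, to expose effects unrelated to splicing.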